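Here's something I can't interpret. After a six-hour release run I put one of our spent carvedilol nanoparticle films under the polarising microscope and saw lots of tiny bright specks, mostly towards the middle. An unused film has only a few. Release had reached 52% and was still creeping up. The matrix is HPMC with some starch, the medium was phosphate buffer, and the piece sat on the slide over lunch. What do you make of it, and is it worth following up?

It's worth an afternoon. The specks could well be carvedilol crystallising in the hydrated film, but drying over lunch could equally have produced phosphate crystals or precipitated the drug, so this slide can't settle it. Carvedilol is poorly soluble near neutral pH, and the middle would retain the most drug, but it also dries last and concentrates salts.

Repeat the run with a drug-free film alongside, and examine both immediately, wet and under coverslips, at one, three and six hours.

- Specks that multiply only in the wet drug film point to carvedilol. Confirm with Raman or XRD, bearing in mind that it may be a phosphate salt or hydrate.
- Specks that appear on drying, also form in the placebo and vanish in water are buffer salts. You can try the water test on your existing slide.
- Rounded grains with Maltese crosses that stain blue-black with iodine are starch, possibly easier to see once the HPMC swells.

If it is drug, extend the run to 24 hours and extract the residue, since 52% and rising could still be ordinary slow diffusion. If release stalls and your particles are amorphous, they may be dissolving faster than drug can escape the gel, so that it precipitates inside, especially at high loading. In that case, first try a matrix that disintegrates sooner, such as hydroxypropyl starch in place of the HPMC. Other options are a thinner film, lower loading or some PVP or HPMCAS to inhibit crystallisation. Keep the exposure and film thickness consistent in your photographs so they're comparable.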